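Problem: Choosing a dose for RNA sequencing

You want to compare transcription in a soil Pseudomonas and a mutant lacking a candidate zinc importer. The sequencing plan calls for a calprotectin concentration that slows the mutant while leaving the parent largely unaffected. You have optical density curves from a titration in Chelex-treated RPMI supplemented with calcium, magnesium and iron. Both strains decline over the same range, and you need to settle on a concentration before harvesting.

Overlapping curves can arise when calprotectin deprives cells of manganese and zinc together. The parent's zinc importer cannot remedy a manganese shortage, so both strains struggle. RNA collected under those conditions may mostly reflect their shared starvation.

Before choosing a dose, repeat the titration with manganese in excess and no zinc added.

1. Make the medium with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, plus MnCl₂ for a final 25 µM.

2. Divide your highest dose in µg/mL by 24 to estimate bound manganese in µM. At 400 µg/mL, about 8 of the 25 µM remains.

3. Set up 0–400 µg/mL wells from 80% medium and 20% calprotectin in buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol, 3 mM CaCl₂).

4. Give overnight cultures one hour at 1:20 in unsupplemented Chelex-treated RPMI, then transfer them at 1:50.

5. Run control titrations with 25 µM zinc, with both metals, and with neither. The mutant should lag in manganese alone and catch up when given zinc. Zinc also saturates the manganese-binding site, so rescue is insufficient evidence by itself.

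6. Review the raw traces and normalize growth at 10–12 hours to each strain's matching protein-free wells. Discard IC50 fits that fail to converge. Introduce minimal zinc only if a strain fails to grow in protein-free manganese medium.

7. Validate the defect with around 10–25 µM TPEN in rich medium, including zinc rescue and complementation.

8. Choose a dose that separates the strains while the parent still grows well. Harvest all samples, including untreated controls, from manganese-supplemented medium.

The evidence is thin and results differ among labs, so check dosing, timing and manganese tolerance before paying for libraries. Extra manganese might also block secondary zinc entry, although that is unproven.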